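A glass vial can stay purple after ethanol has supposedly dissolved the stain from its bacterial film. Only the liquid is measured, so that dye goes unrecorded until acetic acid frees it. The general point is that a weak signal can reflect incomplete release.

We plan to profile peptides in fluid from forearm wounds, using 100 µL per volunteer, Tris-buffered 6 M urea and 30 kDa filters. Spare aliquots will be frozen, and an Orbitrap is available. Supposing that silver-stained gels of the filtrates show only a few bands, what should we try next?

This method also reads a liquid and abandons what it was separated from, so anything that stays attached is scored as missing.

- The urea corresponds to the ethanol.
- The loaded filter corresponds to the vial.
- Peptides, probably bound to protein or membrane, correspond to the leftover dye.

The fluid will therefore look simpler than it is.

Re-extract before interpreting the gel. Urea alone recovers these peptides poorly, and moving that filtrate to the Orbitrap won't repair the loss. Whereas the same vial is extracted twice, here you should thaw spare aliquots. Add 0.05% RapiGest surfactant to one and 0.1% trifluoroacetic acid to another, both in urea, and wait 30 minutes before filtering. Run them beside the original, where richer lanes will show that extraction was the limit.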